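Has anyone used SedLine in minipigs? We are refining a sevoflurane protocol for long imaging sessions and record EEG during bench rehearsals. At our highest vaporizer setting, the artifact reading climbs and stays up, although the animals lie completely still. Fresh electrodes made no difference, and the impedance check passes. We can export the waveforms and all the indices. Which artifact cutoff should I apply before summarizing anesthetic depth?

Do not choose a cutoff until you have viewed the raw EEG together with suppression ratio and muscle activity. In dogs, this monitor sometimes treats heavily suppressed EEG as artifact. If that happens in your pigs, a cutoff would delete the deepest anesthesia and make the protocol look lighter than it is.

A nearly flat waveform with little muscle activity and good impedance suggests suppression, so keep it and check dose and blood pressure promptly. Calculate 100 × suppressed time / total time from the waveform and compare that with the monitor's ratio. Then lighten anesthesia without touching the electrodes. If the flags fade as continuous activity returns, suppression is the likely explanation.

Inspect unflagged periods too, because low artifact can accompany profound suppression. In dogs, average artifact at the deepest point can be well above awake values with sevoflurane yet below them with isoflurane or propofol, and the reason is unknown. That evidence is slim and may not transfer to pigs. Summarize each animal with and without exclusions, and state the time removed.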